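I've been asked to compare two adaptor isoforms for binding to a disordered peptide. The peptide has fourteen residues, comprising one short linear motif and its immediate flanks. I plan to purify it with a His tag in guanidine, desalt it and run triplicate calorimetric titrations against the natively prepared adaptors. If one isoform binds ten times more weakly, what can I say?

The peptide will have been unfolded on its way to the assay, and I know that stripping away an interaction's supports can make a real partner look poor. A membrane protein may, for example, catch a partner on the next cell only if its own membrane carries that partner too. With disordered fragments, the support at risk is probably local structure that presents two motifs at once, and it may stay lost after desalting.

But what would be held in register here? There is one motif, with no second site to reach and no intervening segment. An isolated short motif should come through guanidine unharmed. I'll purify as planned, fit each titration, and take a reproducible tenfold difference as this peptide's preference for one isoform.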